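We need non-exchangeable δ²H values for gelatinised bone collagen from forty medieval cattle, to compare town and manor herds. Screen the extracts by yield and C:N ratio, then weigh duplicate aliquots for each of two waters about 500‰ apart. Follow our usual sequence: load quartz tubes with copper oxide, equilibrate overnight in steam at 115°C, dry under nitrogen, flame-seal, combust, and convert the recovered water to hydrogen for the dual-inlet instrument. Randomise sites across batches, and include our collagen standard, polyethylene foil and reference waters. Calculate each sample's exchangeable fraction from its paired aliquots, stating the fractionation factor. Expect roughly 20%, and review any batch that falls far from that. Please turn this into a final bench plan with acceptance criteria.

With waters 500‰ apart and about 20% exchange, my paired aliquots should differ by roughly 100‰, so measurement errors of a few per mil will barely disturb the exchangeable fraction. Retained water concerns me more, because moisture on the copper oxide or quartz would masquerade as exchangeable hydrogen. But polyethylene has none to exchange, so foil taken through both treatments already tests for that. Water held by the gelatin itself should show as a high fraction, and back-exchange with room moisture as a low one, with the collagen standard helping to identify a batch fault.

Could steam damage the samples? They are already gelatinised, and everything is combusted in the tube where it equilibrated, so softening or slight hydrolysis should lose little. Differences in accessibility are largely handled by calculating each sample's own fraction. The fractionation factor is less certain, but with similar fractions it shifts both herds almost equally. I see no good reason to alter the sequence.

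I'll go ahead, accepting extracts with yields of at least 1% and atomic C:N of 2.9 to 3.6. Four aliquots per animal gives up to 160 sample tubes, with sites randomised across batches containing the collagen standard, foil and reference waters. I'll load with copper oxide, equilibrate overnight at 115°C, dry under nitrogen, seal, combust, reduce and measure on the VSMOW-SLAP scale. The fraction is the difference between treatment means divided by the product of the water difference and our stated fractionation factor, and mass balance then gives non-exchangeable δ²H. As working limits, duplicates must agree within 3‰, foil within 3‰ between waters, reference waters within 2‰ of assigned values, and the collagen standard within 5‰ of its established value. Fractions outside 17 to 23% will prompt review against the controls, and samples or batches that fail will be repeated before I compare town with manor.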